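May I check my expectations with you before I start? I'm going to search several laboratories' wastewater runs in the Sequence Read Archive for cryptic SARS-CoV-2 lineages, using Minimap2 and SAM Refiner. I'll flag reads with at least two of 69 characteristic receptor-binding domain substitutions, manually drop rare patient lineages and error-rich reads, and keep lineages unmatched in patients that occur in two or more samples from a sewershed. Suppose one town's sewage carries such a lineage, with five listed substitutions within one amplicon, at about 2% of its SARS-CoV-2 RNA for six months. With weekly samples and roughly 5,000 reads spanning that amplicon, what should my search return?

Let me start with the counts. Two per cent of 5,000 is about 100 reads per sample, and six months gives about 26 samples. Because all five substitutions lie within one amplicon, each spanning read shows them linked and easily clears your threshold of two. Five mismatches in a few hundred bases won't stop Minimap2 aligning it, and SAM Refiner should report the combination as one recurring sequence.

These are other laboratories' data, so could errors or contamination give the same picture? Even at a pessimistic error rate of 1% per base, five particular changes would essentially never coincide by chance in a hundred reads, let alone week after week. PCR chimeras reshuffle existing sequences, so they would need parents already carrying those changes. A systematic processing artefact or a contaminant should follow a protocol, laboratory or batch, and would struggle to single out one town across 26 collections. Such problems can account for a few isolated hits, which your manual review and recurrence rule are there to remove, but they won't plausibly mimic or erase a signal this strong and persistent.

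The weekly proportion will wobble more than read counts alone suggest, since the reads come from a limited number of RNA molecules. A week with very little virus might miss the lineage altogether. You only need two positive samples, though, so there is ample margin, and a consistent sequence with no patient match will survive your other filters.

Your search should return one cryptic lineage from that sewershed, carrying all five linked substitutions, in most or all of the roughly 26 samples, at around 100 reads or 2% of the amplicon's coverage each.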